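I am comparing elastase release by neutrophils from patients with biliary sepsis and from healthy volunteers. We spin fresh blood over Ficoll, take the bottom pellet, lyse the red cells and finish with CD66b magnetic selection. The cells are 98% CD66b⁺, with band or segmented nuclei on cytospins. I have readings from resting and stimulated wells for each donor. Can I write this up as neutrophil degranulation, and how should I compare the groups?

Yes, call it neutrophil degranulation. CD66b purity can mislead when selection starts from the PBMC layer in sepsis, where weakly CD66b⁺ monocytic cells may be captured too. You started from the pellet, whereas monocytes stay at the interface, and your cytospins fit neutrophils. Your usual purity check is adequate.

Average the replicate wells, subtract each donor's resting release from the stimulated value, and normalize to the number of viable cells plated. Compare groups using one value per donor, and give the difference with its confidence interval. Show resting release too, since sepsis may shift it.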